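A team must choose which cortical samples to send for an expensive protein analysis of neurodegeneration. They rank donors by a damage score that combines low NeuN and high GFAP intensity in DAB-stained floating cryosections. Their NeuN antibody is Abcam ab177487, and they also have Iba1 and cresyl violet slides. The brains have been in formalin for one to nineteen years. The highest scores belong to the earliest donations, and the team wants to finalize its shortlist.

A hasty shortlist could select the longest-stored brains and call them the most damaged.

**1. How could healthy cortex earn a high score?**

The rabbit monoclonal ab177487 detects NeuN after a year of fixation but may show almost no neurons from five years on. Meanwhile, GFAP intensity can climb with storage. Both changes raise the score. Inspect the cresyl violet slides for surviving neurons, judging their presence rather than their darkness, because Nissl staining fades too.

**2. How should the team obtain a usable NeuN measurement?**

The decisive change is an antibody that performs in tissue this old, which clonality cannot tell them. Mouse monoclonal Abcam ab104224 can do so for up to about twenty years.

They should try it first on 50-μm sections from the earliest and latest donations. Tubes of sections in 10 mM citrate with 0.05% Tween 20, pH 6.0, go into boiling water for 20 minutes and then onto ice. Peroxidase quenching is followed by an hour in 50% ethanol and two hours in 10% goat serum with 1% albumin. The primary stays on at 1:5,000 for 18 hours at room temperature. Biotinylated anti-mouse IgG at 1:200 and avidin-biotin complex then take an hour apiece. Glucose oxidase-nickel-DAB development lasts roughly ten minutes, with the time chosen on both extremes and then held constant.

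**3. Can the new intensities be ranked directly?**

No, they still carry a storage effect. The team should photograph at fixed settings, average each donor's fields, and regress each marker separately on fixation years. NeuN and Iba1 tend to drop while GFAP may increase, so a shared correction would mislead. They should then rank donors within similar durations, or adjust each marker for duration before scoring. These trends rest on little evidence and vary between laboratories, especially for GFAP, so the team should examine its own plots before sending samples.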